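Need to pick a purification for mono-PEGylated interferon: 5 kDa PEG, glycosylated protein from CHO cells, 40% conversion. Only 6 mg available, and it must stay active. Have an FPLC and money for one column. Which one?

I'd buy a Superdex 75 Increase 10/300 GL. Cation exchange is the usual choice for PEGylated interferon, but variable sialylation spreads CHO material over several charge states, which can swamp the shift from one PEG. A 5 kDa PEG adds much more apparent size than its mass suggests, and gel filtration is gentle and needs little scouting.

Expect some overlap, so keep injections to 250 µL or less, with about 1 mg in each. Run at 0.4 to 0.5 mL/min in a buffer your interferon tolerates, with about 150 mM NaCl, and collect 0.25 mL fractions in low-binding tubes. Try 100 µg first to check recovery, especially with interferon beta, which is sticky.

Pool by SDS-PAGE, using barium iodide to stain PEG and Coomassie for protein, then rerun the overlapping fractions. You have at most 2.4 mg of product, so about 1.5 mg would be a good result. Save the unmodified protein for another round of PEGylation, and assay activity against the starting material, allowing for some loss from the PEG itself.

I'd choose high-resolution cation exchange instead if your starting protein shows only one or two bands on isoelectric focusing, or if it is interferon gamma, whose dimer makes the size difference too small.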